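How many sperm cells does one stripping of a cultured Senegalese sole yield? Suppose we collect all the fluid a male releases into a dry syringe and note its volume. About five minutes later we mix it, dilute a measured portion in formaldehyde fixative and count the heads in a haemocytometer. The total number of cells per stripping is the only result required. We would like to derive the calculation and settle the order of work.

Begin with what reaches the chamber. A stripping of volume V containing N cells has a concentration of N/V. Diluting it by a factor D makes that N/(VD). A counted region of volume v therefore holds, on average, n = Nv/(VD) heads. Rearranging gives N = nDV/v.

Now ask whether the five-minute wait changes any term. Sole milt that is collected dry and diluted minutes later loses motility and stores less well, so it is drawn straight into extender when swimming sperm are needed. Here the cells are fixed before anyone looks at them, and motility appears nowhere in the equation. A sperm that has stopped swimming contributes one head, whether urine, seawater or handling stopped it. Any extra fluid collected raises V and lowers n in proportion, leaving N unchanged.

If, for example, V is 60 µl, D is 100 and we count 500 heads in 0.1 µl, the total is 30 million cells. Collect into the dry syringe, fix and count as planned, and report nDV/v for each male.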